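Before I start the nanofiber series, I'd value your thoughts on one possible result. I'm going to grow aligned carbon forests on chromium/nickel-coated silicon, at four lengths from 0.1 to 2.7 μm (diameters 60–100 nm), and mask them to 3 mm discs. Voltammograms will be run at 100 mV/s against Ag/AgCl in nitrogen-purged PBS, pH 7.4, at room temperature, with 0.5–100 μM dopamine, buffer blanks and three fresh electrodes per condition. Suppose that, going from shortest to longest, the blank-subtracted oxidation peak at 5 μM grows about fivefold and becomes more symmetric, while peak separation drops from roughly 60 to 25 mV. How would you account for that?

Longer fibers add both carbon surface and trapped solution. Either adsorbed dopamine or a thin liquid layer can give symmetric, closely spaced peaks, so the amounts must decide between them. A 3 mm disc covers 0.071 cm², and a 2.7 μm forest holds at most 19 nL. At 5 μM, that is about 0.1 pmol of dopamine, giving an ideal two-electron thin-layer peak of roughly 0.04 μA. Ordinary diffusion to the disc gives roughly 0.2 μA, so a fivefold rise needs about 0.8 μA more. Trapped liquid falls short by around twentyfold. Nor can extra area multiply the diffusive current, because the diffusion layer is tens of micrometres thick and sees either forest as nearly flat.

The carbon, however, also binds dopamine, which is cationic at pH 7.4 and attracted to graphitic and oxygen-bearing sites. A few picomoles would supply the extra current, and that is well below a monolayer on these fibers.

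The remaining materials offer little competition. Chromium and nickel are largely passivated or carbon-covered in neutral PBS, and their background is mostly removed with the capacitive current by the blank. Nitrogen limits dopamine autoxidation, while PBS buffers released protons and keeps the resistive drop to around a millivolt. Seepage under the mask could add area, but would have to add several discs' worth in step with fiber length, and would not explain the narrower separation.

The likeliest account is therefore a shift from mainly diffusion-controlled oxidation towards oxidation of adsorbed dopamine as fiber area grows. A 25 mV separation, just below the roughly 30 mV reversible two-electron diffusion value, fits this without requiring faster intrinsic kinetics. With pre-scan immersion time held constant, the long forests should show peak current nearly proportional to scan rate, and a response that bends towards saturation at higher concentrations, whereas trapped solution would respond linearly with concentration.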